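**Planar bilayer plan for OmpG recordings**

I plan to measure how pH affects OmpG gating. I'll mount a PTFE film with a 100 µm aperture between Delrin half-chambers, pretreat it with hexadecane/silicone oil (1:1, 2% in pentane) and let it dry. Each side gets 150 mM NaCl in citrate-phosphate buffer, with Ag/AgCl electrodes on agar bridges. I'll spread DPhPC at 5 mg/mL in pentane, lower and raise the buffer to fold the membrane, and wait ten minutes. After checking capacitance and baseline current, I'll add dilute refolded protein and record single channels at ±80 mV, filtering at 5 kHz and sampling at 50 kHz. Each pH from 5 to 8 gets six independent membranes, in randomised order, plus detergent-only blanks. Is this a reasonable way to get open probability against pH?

An OmpG molecule in this experiment leaves its detergent micelle, enters the chamber buffer and either aggregates or inserts into the bilayer. Aggregation lowers the insertion rate, but those molecules contribute no current. Once inserted, the barrel is stable across pH 5 to 8, and its loops sense the bath pH far faster than a recording can begin. The measured channel should therefore reflect the assigned condition.

Its surroundings could matter if solvent or detergent disturbed the membrane. However, the pretreatment is dried, pentane evaporates quickly, and the oils mainly support the rim of a folded bilayer. The wait and capacitance check should expose a thick or unstable film, while the blanks address detergent artefacts. DPhPC remains fluid and essentially zwitterionic over this range. Citrate-phosphate buffers the whole interval, and agar bridges isolate the electrodes. Its sodium contribution varies with pH, which can alter current amplitude, but open probability is scored against each recording's own levels, and any screening effect should be secondary to protonation.

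The modest salt concentration raises a question about resolution. A rough estimate is 10 to 20 pA through an open pore at 80 mV, against perhaps 1 to 2 pA of noise at 5 kHz, which is enough to distinguish closures. The fastest flickers will be missed, but these affect dwell times more than the total fraction of time open, and sampling at 50 kHz is ample.

Voltage itself could drive the pore closed and imitate acid gating. That behaviour is mainly a concern above roughly 100 mV, and the same voltages are used at every pH. The protein can also insert either way round, but recording both polarities captures the resulting asymmetry.

None of these risks appears large enough to warrant altering the method. I am fairly confident that it will give a meaningful curve of open probability against pH under these recording conditions, so go ahead as planned.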